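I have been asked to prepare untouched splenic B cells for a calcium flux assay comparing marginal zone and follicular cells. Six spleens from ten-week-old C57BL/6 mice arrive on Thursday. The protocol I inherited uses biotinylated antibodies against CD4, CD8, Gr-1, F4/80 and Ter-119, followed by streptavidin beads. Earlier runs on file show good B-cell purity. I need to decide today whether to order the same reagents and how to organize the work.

A hasty result from a cocktail like this can report excellent purity while missing half or more of the marginal zone B cells, if the spleen comes from a rat. Most rat marginal zone B cells carry surface CD4, nearly half about as brightly as T cells. Anti-CD4 would be expected to pull them onto the beads while letting follicular cells through.

My spleens are from C57BL/6 mice, however, and mouse marginal zone B cells are CD4-negative. The antibody has no target on either subset I want, so I will order the same reagents and proceed as usual.

1. I will dissociate each spleen into cold buffer, filter the suspension and count viable cells, keeping a small unseparated aliquot.
2. I will add the full cocktail, including anti-CD4, at the established concentrations, then incubate and wash as the protocol specifies.
3. I will add the streptavidin beads, apply the magnet, and collect and count the unbound cells.
4. I will stain input and output aliquots for viability, CD19, CD21 and CD23. Among live, single CD19-positive cells, marginal zone cells are CD21-high and CD23-low, while follicular cells are CD21-intermediate and CD23-high.
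5. I will record purity and yield as I would for any separation. The absolute count of a subset is the viable cell count multiplied by its fraction of live cells, and its recovery is its output count divided by its input count.
6. I will load the enriched cells with calcium indicator, label the two subsets, and record a baseline before stimulating them. Handling times will be the same for all six spleens.

The inherited protocol suits these animals, and it needs no redesign or extra CD4 controls. The order can go in this afternoon.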